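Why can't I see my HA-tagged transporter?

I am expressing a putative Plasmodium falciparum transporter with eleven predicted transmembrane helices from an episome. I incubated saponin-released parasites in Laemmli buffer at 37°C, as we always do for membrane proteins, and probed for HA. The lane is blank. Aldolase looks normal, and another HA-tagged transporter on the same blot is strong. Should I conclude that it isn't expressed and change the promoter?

Best answer: Try room temperature first. Even 37°C can make a very hydrophobic protein undetectable, probably through aggregation, while loading controls and other transporters blot normally.

Use a fresh pellet, since aggregation may be irreversible. Digest with DNase I, add an equal volume of room-temperature 2× Laemmli buffer, and split. Hold one half at room temperature and the other at 37°C for about 45 minutes. Load equal amounts beside identically treated untagged parasites, and include a long exposure.

Evidence for this rescue is thin, but call expression unconfirmed until you have compared those lanes.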